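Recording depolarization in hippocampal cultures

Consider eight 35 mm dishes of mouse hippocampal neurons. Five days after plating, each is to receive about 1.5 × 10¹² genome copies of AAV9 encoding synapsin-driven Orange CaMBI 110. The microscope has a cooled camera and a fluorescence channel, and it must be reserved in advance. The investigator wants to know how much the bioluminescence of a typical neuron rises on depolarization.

An average taken from all fluorescent cells after a week of expression would understate the response. When overexpressed, this sensor gathers into puncta. Affected neurons remain fluorescent, yet produce little bioluminescence and fail to respond. The recording day therefore matters more than any later correction.

First, schedule imaging four days after transduction. Dishes transduced on Monday should be recorded on Friday, since aggregation may be widespread by Saturday. To secure a second session, prepare another batch that reaches its own fourth day on that date.

Second, examine fluorescence at high magnification each day from day 3, noting the proportion of punctate neurons. Support for the four-day rule is qualitative and narrow, and lower doses may delay the window, so this proportion takes precedence. Begin when fluorescence is diffuse and a sister dish emits measurable light that increases with potassium.

Third, diagnose a weak signal before delaying. Pale, uniform fluorescence may justify one more day. Puncta call for new cultures, imaged sooner or given less virus.

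Fourth, mark punctate cells for exclusion by appearance alone, even on day 4, and report their share.

Fifth, obtain brightness through efficient light collection. Use a high-aperture 40× objective without an emission filter, 2×2 binning, 2-second exposures and 100 µM furimazine. Collect a baseline, then raise potassium to about 30 mM.

Sixth, allow for substrate depletion. In a short recording, fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the initial signal, k the decay constant and P the plateau. Convert each cell's background-subtracted luminescence L(t) to L(t)/B(t) − 1.

Finally, verify that diffuse neurons brighten and that a calcium-insensitive luciferase stays nearly flat. Expect modest rises, because the full sensor range is roughly threefold. Where scheduling must be looser, consider BRIC, which uses diphenylterazine and appears not to form puncta.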